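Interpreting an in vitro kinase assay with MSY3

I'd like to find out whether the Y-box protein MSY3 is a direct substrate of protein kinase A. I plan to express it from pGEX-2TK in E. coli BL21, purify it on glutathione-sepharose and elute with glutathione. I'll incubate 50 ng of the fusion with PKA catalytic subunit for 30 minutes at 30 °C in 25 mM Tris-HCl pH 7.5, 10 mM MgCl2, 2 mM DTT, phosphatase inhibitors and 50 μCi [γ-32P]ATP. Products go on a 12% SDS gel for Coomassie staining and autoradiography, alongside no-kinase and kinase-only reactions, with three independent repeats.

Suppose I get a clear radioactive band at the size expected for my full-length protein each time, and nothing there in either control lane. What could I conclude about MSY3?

I first want to work out what the controls exclude. A blank no-kinase lane argues against a bacterial kinase labelling the protein on its own, and a blank kinase-only lane excludes PKA autophosphorylation as the source of the band. So PKA is very probably phosphorylating the fusion. But which part of the fusion receives the phosphate?

The vector matters here. pGEX-2TK encodes a PKA recognition sequence, RRASV, between GST and the insert, put there specifically so that fusion proteins can be radiolabelled with PKA and [γ-32P]ATP. It is an excellent substrate, and these are essentially the conditions for labelling it. Even with 50 ng of protein, roughly a picomole or a little less, I would expect that one site to give a clear band. It would appear at the full-length position in every repeat and be absent from both controls, even if MSY3 had no PKA site at all.

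Could I rescue this by removing GST with thrombin? No, because the kinase site lies downstream of the cleavage site and stays attached to MSY3. Adding GST from empty pGEX-2TK would demonstrate the problem, since it would also be labelled, but would not tell me whether MSY3 accepts additional phosphate.

I therefore could not conclude that MSY3 is a PKA substrate, although the result would not exclude it either. I would reclone it into a vector without the site, such as pGEX-6P-1 or pGEX-4T-1, or mutate the RRASV serine to alanine. I would then repeat the assay with the matching GST-only protein as a negative control and the original fusion as a positive control. Labelling that persists, ideally mapped to an MSY3 residue by mass spectrometry and mutation, would support direct phosphorylation in vitro.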